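This method is for testing whether purified human APE1 incises modified abasic (AP) sites, such as peptide-thiazolidine adducts, in duplex DNA. Standard AP endonuclease buffer makes a dipeptide-thiazolidine look resistant: even micromolar enzyme barely cuts it in an hour, although 0.1 nM cuts ordinary AP sites within ten minutes. At 0.1 mM MgCl2 and pH 6.8, about 20 nM APE1 cuts directly 5′ to the intact adduct. Expect a half-life of roughly 17 minutes after a faster first five minutes.

The false negative comes mainly from magnesium. Raising MgCl2 to 10 mM abolishes detectable incision even at pH 6.8, whereas raising the pH to 7.5 at low magnesium only reduces it.

Test the lesion at 30°C in two buffers: 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Both contain 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Account for EDTA carried over from stocks, since it binds magnesium. One way to prepare the heat-labile substrate is to anneal 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction, at 4°C for ten minutes.

In the low-magnesium buffer, titrate APE1 to its plateau, then extend the incubation instead of adding enzyme, sampling from 5 to 40 minutes. Expect saturation at 10–20 nM with 6 nM duplex, and titrate again if you change the DNA concentration. A step after binding probably limits the rate.

Resolve the products, for example by 20% urea-PAGE, and quantify the adduct band itself, because contaminating AP DNA gives the same 5′-labelled product. Check that the adduct survives without enzyme and with APE1 plus 10 mM EDTA, and include AP and lesion-free duplexes.

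For a peptide adduct, repeat with a 3′ label, which separates true incision from exonuclease activity and AP cleavage. Look for a peptide-bearing downstream fragment that migrates more slowly than the AP product. If only the AP-sized product appears, suspect adduct reversal or contamination.

This behaviour is established for one dipeptide adduct in one duplex sequence, and E. coli exonuclease III shares the buffer preference. For longer peptides, intact protein crosslinks or other sequences, include the low-magnesium buffer anyway, as it costs little. Check incision at physiological magnesium before investing in work that assumes repair in cells.

Standard buffer is right for APE1 on ordinary AP sites, and E. coli endonuclease IV cuts this adduct without a buffer change. For APE1 on a modified site, run both buffers by default. If the adduct survives excess enzyme and long incubation in both while the AP control is cut, report it as resistant in those buffers.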